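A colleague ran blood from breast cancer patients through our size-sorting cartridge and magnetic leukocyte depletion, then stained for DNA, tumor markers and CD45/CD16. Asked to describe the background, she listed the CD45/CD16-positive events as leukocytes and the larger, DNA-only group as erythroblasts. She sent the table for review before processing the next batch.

The erythroblast label is unsupported. Bare nuclei also survive this workflow, lack surface markers and can be much more numerous. Relabel the group as probably a mixture led by bare nuclei, stating that this is unconfirmed.

For the next batch, add glycophorin A, CD41 and fluorescent concanavalin A, titrated against whole cells and isolated nuclei. Report events positive only for DNA and lectin as bare nuclei, confirming that brightfield shows no cytoplasm. If the full panel explains well under 90% of background, revisit staining and thresholds first, though that benchmark is provisional.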